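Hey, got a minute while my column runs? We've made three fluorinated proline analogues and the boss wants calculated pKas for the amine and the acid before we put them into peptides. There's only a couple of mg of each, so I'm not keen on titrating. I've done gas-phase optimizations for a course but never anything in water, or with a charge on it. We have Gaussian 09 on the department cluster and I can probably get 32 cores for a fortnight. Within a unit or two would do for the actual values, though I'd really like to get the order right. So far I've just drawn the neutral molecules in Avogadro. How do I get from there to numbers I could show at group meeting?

Calculate them relative to ordinary proline, whose known pKas (about 2.0 and 10.6) let you cancel most of the error. That should get you within a unit or two, in a few days on 32 cores.

1. Build three forms of proline and of each analogue: the cation (charge +1), zwitterion (0) and anion (-1), all singlets. Your neutral drawings need the acid proton moved onto nitrogen. Check the stereocentres after editing.

2. Make both ring puckers of each, since fluorine changes which is preferred. Try a couple of carboxyl rotations too, and both NH orientations in the anion.

3. Optimize everything in water, because zwitterions collapse in the gas phase. Run proline first, with eight cores per job and this route line: `# M062X/6-311+G(d,p) Opt Freq SCRF=(SMD,Solvent=Water) Int=UltraFine`. Set the charge and multiplicity line to `1 1`, `0 1` or `-1 1`.

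4. Check that there are no imaginary frequencies and that the protons stayed put. For each form, take the lowest "Sum of electronic and thermal Free Energies" as G.

5. Calculate ΔG as G(zwitterion) minus G(cation) for the acid, and G(anion) minus G(zwitterion) for the amine. Multiply by 627.5 to get kcal/mol.

6. For each group, use pKa = pKa(proline) + [ΔG(analogue) - ΔG(proline)]/1.364.

Expect fluorine to lower both values, the amine more, with two fluorines having a larger effect than one. To test the order, repeat the best conformers with wB97XD. Show the shifts from proline with both functionals, and call gaps under about half a unit unresolved, as they may well be for stereoisomers. Including a fluoroproline with published pKas makes a convincing check.

If a close ranking matters, a fluorine NMR titration needs well under a milligram, and you can run all three in one tube if the signals are distinguishable.

Before group meeting, remind your boss that both groups become amides within a peptide, so these numbers mainly tell you about terminal residues and how sluggishly the amine might couple.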